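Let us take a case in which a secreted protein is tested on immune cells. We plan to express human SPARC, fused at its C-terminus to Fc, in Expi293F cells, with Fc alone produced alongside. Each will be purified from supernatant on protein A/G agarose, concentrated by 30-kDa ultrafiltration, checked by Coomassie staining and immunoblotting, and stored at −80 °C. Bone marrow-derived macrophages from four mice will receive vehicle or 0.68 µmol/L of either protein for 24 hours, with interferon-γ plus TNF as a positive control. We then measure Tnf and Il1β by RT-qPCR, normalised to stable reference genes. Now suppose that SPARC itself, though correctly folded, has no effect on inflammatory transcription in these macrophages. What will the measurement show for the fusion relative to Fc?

We might wonder about endotoxin, since macrophages respond to traces of it and neither a gel nor a blot would reveal it. However, we are making the proteins in human cells, so there is no bacterial host to supply it. Any picked up from shared buffers, resin or handling should reach both preparations, and a false signal would need appreciably more in the fusion, which we have no particular reason to expect. Both treatments also supply the same Fc. We therefore expect Tnf and Il1β to be about the same with SPARC-Fc as with Fc, a fold change near one, while the positive control shows that the cells can respond.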